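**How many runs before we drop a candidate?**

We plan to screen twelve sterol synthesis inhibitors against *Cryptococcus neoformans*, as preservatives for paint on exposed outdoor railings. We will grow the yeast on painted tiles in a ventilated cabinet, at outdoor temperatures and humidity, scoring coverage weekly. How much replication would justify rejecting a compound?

**Best answer**

Rejecting compounds after testing in one environment is risky when real use supplies a sensitizing cue that the test lacks. With this yeast, membrane-directed drugs can look inactive in air but work at the 5% CO2 of tissue, which is why treatment candidates need both atmospheres.

Your compounds, however, must work on railings in open air. The cabinet already provides that atmosphere, and activity that required tissue levels of CO2 would be useless to you.

Keep the design. Start with three independent runs, each with triplicate tiles and preservative-free paint controls. Randomize tile positions, score blind, and reject compounds that consistently miss your required reduction in coverage while the controls grow well.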